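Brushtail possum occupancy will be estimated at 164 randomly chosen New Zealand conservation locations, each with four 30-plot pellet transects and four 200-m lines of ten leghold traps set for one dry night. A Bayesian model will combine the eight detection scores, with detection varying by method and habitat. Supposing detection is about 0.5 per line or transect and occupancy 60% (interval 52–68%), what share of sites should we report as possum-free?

An occupancy model uses the pattern of detections and misses within locations to estimate how often possums are overlooked, then allows for those misses when estimating the share of locations occupied. Each location here supplies eight chances of detection. At about 0.5 each, and assuming independence, the chance that all eight fail at an occupied location is 0.5 to the eighth power, or roughly 0.4%. Among about 98 occupied locations, we would expect fewer than one to be missed.

Would a single trap night leave us underestimating occupancy? A second night would raise detection per line, but the supposed 0.5 already reflects one night's effort, and the pellet transects record presence over a longer period. Even if the eight scores were so correlated that they were worth only four independent ones, only about 6% of occupied locations would be missed, shifting occupancy by a few percentage points at most. Nor would another night appreciably narrow the interval. Sampling 164 locations with perfect detection would give a margin of roughly 7.5 percentage points, almost the same as our 8. One night is enough.

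The possum-free share is the complement of occupancy, with the interval limits reversed. We will report that about 40% of sites are possum-free (interval 32–48%), equivalent to roughly 66 of the 164 locations. Because locations were chosen randomly, this estimate applies to the conservation land from which they were drawn.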